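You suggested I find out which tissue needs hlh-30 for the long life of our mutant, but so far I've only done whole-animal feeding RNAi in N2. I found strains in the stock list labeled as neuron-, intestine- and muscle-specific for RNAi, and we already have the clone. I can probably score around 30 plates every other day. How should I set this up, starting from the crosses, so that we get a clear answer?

First confirm that hlh-30 RNAi shortens your mutant's lifespan, since N2 alone can't show that. Meanwhile, check the strains' full genotypes. Intestine and muscle lines are usually rde-1 mutants with tissue-specific rescue, while neuronal lines are usually sid-1 mutants with neuronal sid-1.

Cross your mutant into each, follow the transgene marker, and confirm by PCR or sequencing that your mutation and rde-1 or sid-1 are homozygous. Check linkage first, as both are on chromosome V. Keep mutant lines carrying rde-1 or sid-1 without the transgene as controls for residual RNAi. Test every finished strain with act-5 for intestine, unc-22 for muscle, bli-3 for hypodermis and a neuronal clone such as unc-13. Some neuronal rab-3 transgenes turn on in the gut from about adult day 5, which these controls can miss, so also check the neuronal line for silencing of an intestinal GFP at days 5 and 10.

Run the mutant alone and the three tissue lines on empty vector and hlh-30 RNAi. Three plates of 35 worms per condition makes 24 plates, leaving six for one no-transgene control, alternated between runs. Use 20°C, start RNAi at L4, score blind and do three replicates.

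Compare each strain with its own empty vector, because the backgrounds differ in lifespan. If both neuronal and intestinal lines respond, the gut could explain both unless that GFP stayed unsilenced. Then test any hit in the tissue strain without your mutation, since a specific requirement should shorten the mutant's life proportionally more. A negative could mean weak knockdown, especially in neurons, or redundancy between tissues. In that case, use tissue-specific auxin degradation or rescue in an hlh-30 null carrying your mutation.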